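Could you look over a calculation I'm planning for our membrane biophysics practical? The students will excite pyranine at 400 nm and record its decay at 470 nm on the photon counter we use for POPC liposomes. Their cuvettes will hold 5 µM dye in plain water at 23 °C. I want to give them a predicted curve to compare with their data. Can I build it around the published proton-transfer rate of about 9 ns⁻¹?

Yes, that is the right number for your sample. It becomes misleading when pyranine is enclosed in POPC vesicles, where the apparent rate can drop to around half. With those samples, you would remove the outside dye and measure the rate of what remains trapped. Your students will have dilute dye in plain water at room temperature, which is exactly the case the published value describes. They need neither a column nor a vesicle baseline.

Build the prediction with 9 ns⁻¹, which corresponds to a transfer time of about 110 ps. Record the instrument response and convolve the model with it, since the instrument can noticeably broaden a decay this fast. Then have the students fit the initial part of their 470 nm traces, accounting for that same response, and compare their effective rates with the prediction.

If a fit comes out well below the expected value, have them correct the response measurement or the fitting before interpreting it. Go ahead and put 9 ns⁻¹ in the handout.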